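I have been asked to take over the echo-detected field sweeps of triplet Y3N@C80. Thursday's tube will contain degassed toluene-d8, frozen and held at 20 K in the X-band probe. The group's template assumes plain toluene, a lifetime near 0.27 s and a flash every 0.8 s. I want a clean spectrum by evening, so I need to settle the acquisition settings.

First I must measure the lifetime in Thursday's own tube. Although this fullerene has no hydrogens, its triplet seems to live about a third longer in deuterated toluene, so the template could leave a tenth of the triplets alive at each new flash.

I'll follow the echo for about 2 s after excitation and take τ from the slow tail, beyond the quick spin–lattice relaxation. I'll keep halving the flash rate until τ and the echo per shot hold steady. Then I'll sweep with at least 5τ between flashes, which would mean 1.8 s if τ were 0.36 s.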